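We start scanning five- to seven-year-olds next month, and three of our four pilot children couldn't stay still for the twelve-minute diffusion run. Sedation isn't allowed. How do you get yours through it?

Your best bet is to combine rehearsal, a movie and shorter runs, since twelve unbroken minutes is a lot at that age.

1. Split the acquisition into three or four blocks, each with its own b=0 images and directions spread over the sphere, so you can repeat only the spoiled block. If available, multiband 2 or 3 can roughly halve the total time.
2. Rehearse for 20 to 30 minutes in a mock scanner or play tunnel, using recorded diffusion sounds and a statue game. Send the sounds home a week ahead, and warn that the bed shakes.
3. Play a movie the child chooses, and keep it running between scans.
4. Offer a toilet trip, pad the head snugly and let a screened parent rest a hand on their leg. Soft tape across the forehead helps children feel when they move.
5. Run diffusion early, with praise and a sticker promised after each block. Ask them to answer without nodding.
6. Collect a reversed phase-encoding b=0 and use FSL eddy with outlier replacement and slice-to-volume correction. Set motion exclusion limits beforehand.

If a child still struggles, offer a second visit or try natural sleep at bedtime. If you only need tensor measures, 30 directions at b=1000 takes about three to five minutes. Pilot the revised routine now, and recruit around 20 to 30 percent extra.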